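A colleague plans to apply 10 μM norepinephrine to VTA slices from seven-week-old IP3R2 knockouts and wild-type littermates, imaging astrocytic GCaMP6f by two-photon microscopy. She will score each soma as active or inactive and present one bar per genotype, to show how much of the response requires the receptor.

Measure how large each response is and what form it takes. Most knockout somata can still activate, with a plateau roughly a third the height of wild-type oscillations, so her two bars could look almost equal.

Because wild-type responsiveness varies between labs, she must first see it in her own slices. Without it, quiet knockouts mean nothing, and she needs a hippocampal positive control. She should then calculate ΔF/F0 against the pre-drug baseline and build the figure around responders' maximum amplitude, first-minute area and trace shape.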